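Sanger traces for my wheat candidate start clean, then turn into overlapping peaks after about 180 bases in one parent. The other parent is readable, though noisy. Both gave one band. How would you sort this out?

My best bet is that your primers amplify more than one homoeologue. If two copies differ by a small indel about 180 bases in, the trace goes out of register there, yet the products still run as one band. The other parent's noise could be a smaller contribution from a second copy.

1. Look at the sequence just before the breakdown. If there is a run of about ten or more identical bases, or a microsatellite, polymerase slippage becomes the likelier cause. Read from the other end or use an internal primer beyond the repeat.
2. Align the clean stretch and your primers with the A, B and D copies in Ensembl Plants (A and B for durum), plus any close paralogues. An indel between copies at the breakdown is strong evidence, especially if there are occasional double peaks earlier where the copies differ.
3. Sequence both parents in reverse. With a single indel, the read stays in register until it reaches the same spot from the other side. Breakdown elsewhere suggests several indels, as is common between homoeologues.
4. If multiple copies fit, redesign the primers with their 3′ ends on bases unique to your target, usually easiest in introns or UTRs. Run a gradient from about 58 to 66 °C and use the highest temperature giving a good band. Chinese Spring nullisomic-tetrasomic DNA, if available, confirms specificity, since the band should vanish when the target chromosome is missing.
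5. If a specific product still turns mixed, consider a heterozygous indel or mixed seed. Sequence four to six individual plants of that parent, ideally alongside DNA from the plant used in the cross.

If specific primers prove difficult, clone a proofreading PCR product and sequence about 12 colonies per parent, or send it for nanopore amplicon sequencing and sort the raw reads by copy.

Before building a marker on any parental difference, check that both sequences come from the same subgenome, because differences between homoeologues can look just like allelic SNPs.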